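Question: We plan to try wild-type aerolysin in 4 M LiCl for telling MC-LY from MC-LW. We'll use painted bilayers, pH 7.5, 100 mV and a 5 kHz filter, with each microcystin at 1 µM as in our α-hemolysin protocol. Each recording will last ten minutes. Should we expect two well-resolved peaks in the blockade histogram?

Best answer: You're carrying one hefty concentration of two greasy compounds into a new assay. With substances like that, raising the amount can lower the response, and you can overshoot the useful range without ever seeing it. A hydrophobic antibiotic peptide can clear bacteria around an agar well at a small dose and leave no zone at a large one, for reasons still unknown.

Your version of the missing zone would be a nearly empty histogram, which you might blame on lithium. I suspect that's what you'll get, although I can't be sure in LiCl.

In 4 M KCl, this pore is very good at catching microcystins and slow to release them. MC-LR works at about 50 nM, but even that can be too much for your pair, giving two-level blockades that often won't clear. They may stick through their aromatic groups, or enter one after another. They need 25 nM or less, and about 160 mV.

Run your own series at 2.5, 10 and 25 nM, starting at 160 mV. Look for single-level events that return to baseline. If those are merely infrequent, record longer, and if they step or stick, dilute.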